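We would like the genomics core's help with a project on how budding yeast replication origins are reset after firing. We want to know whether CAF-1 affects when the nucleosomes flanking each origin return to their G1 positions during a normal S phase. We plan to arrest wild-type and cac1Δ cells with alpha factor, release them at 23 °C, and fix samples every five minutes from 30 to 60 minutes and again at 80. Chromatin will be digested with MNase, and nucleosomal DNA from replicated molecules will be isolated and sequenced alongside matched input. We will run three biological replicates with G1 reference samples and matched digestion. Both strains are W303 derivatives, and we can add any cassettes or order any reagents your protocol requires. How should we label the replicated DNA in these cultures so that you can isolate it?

Budding yeast lacks thymidine kinase and takes up nucleosides poorly, so both strains will need HSV thymidine kinase and the transporter hENT1, integrated at the same locus and copy number. That leaves me choosing between BrdU and EdU, and deciding when to add it.

BrdU recovery requires denaturation and an antibody whose yield depends on how much analogue each fragment carries. That bothers me for short fragments around AT-rich origins, where a capture bias could resemble a shifted nucleosome. EdU also replaces thymidine, but biotin capture should need fewer substitutions. Its best-known drawback is toxicity, much of which appears after the labelling S phase, and your cells will be fixed by 80 minutes. Copper damage during the click reaction cannot move nucleosomes if I click after digestion and purification.

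Origin labelling often comes with hydroxyurea, but stalled forks and an active checkpoint would defeat your aim of watching a normal S phase. I see no need for a pulse and chase either. Each origin replicates once, your release supplies the clock, and a short pulse would miss origins firing outside it.

What I can't take for granted is that the label is equally harmless to both strains. Cells lacking Cac1 already package new DNA poorly and are more sensitive to damage, so a dose tolerated by wild type might slow them and mimic delayed resetting. Matched input comes from the same labelled cells and wouldn't reveal that. I think the risk is modest at a low dose, but it bears directly on your comparison.

Nor does the same minute after release necessarily mean the same time since firing. With continuous labelling, a strain that fires later has younger chromatin in every sample, even if it resets at normal speed.

I would therefore label continuously with about 25 µM EdU, added shortly before release and kept in the release medium, then click on biotin and capture with streptavidin. Sequence the G1 references without capture. First, run one pilot of both strains with and without EdU to confirm good recovery and unchanged progression by flow cytometry. Then compare nucleosome recovery against each origin's replication time in that strain, estimated from input copy number. I'm fairly confident this will work.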